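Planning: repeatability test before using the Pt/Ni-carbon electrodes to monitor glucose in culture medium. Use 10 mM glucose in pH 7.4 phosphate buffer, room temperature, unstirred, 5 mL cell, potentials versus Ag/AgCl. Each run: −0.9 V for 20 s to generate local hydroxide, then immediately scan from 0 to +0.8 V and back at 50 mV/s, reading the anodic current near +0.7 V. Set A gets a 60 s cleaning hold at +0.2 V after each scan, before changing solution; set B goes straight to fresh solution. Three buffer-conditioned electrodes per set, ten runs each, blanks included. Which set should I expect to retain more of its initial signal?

My instinct is that a cleaning step should help, but I need to work out what +0.2 V would actually remove. It could reduce leftover NiOOH, except that the return scan already passes through that potential on its way to zero. It might oxidise some glucose fragments on platinum, but both sets have just visited +0.8 V, which is more forceful, and both start the next run at −0.9 V, which reduces platinum oxide. Fresh solution removes soluble products either way. That leaves the hold little extra cleaning to do.

The nickel is more troubling. I tend to picture the durable hydroxide and oxyhydroxide film that works in strong alkali, yet mine only sees alkali briefly. Once the cathodic pulse ends, diffusion and phosphate consume the excess hydroxide, and anodic oxidation releases protons. The scan takes 32 seconds, so by the time the hold begins, the surface should be back near neutral or slightly acidic, even without stirring. There, nickel hydroxide is appreciably more soluble, and phosphate can convert it to less active nickel phosphate. At +0.2 V, exposed metallic nickel is driven to oxidise, with contact to platinum offering no protection. Set A gets ten additional minutes of this, against just over five minutes of total scanning.

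Could conditioning in buffer make that irrelevant? It may already have removed the most labile nickel and passivated the rest, which would narrow the gap. But each cathodic pulse and anodic sweep reworks the surface, so I can't assume that passivation lasts. Hydrogen bubbles could also block sites or loosen particles, though the pulses are identical in both sets and should mostly add scatter.

I expect set B to retain more of its initial blank-subtracted signal, because the hold risks costing more active nickel than it recovers through cleaning. I'd put that at about two chances in three, with a small difference possibly unresolved by three electrodes each. I'll run the comparison as planned, keeping solution-change times equal.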